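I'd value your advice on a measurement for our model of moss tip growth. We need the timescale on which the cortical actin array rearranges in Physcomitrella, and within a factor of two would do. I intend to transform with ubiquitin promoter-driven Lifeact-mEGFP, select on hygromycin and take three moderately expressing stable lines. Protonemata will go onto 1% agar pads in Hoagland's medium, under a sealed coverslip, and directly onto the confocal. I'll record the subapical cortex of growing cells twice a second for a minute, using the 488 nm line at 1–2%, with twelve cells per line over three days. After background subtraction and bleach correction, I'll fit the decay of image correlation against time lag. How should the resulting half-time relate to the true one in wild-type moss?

Image correlation decays as filaments grow, shrink, are severed and move, so it reports the overall rearrangement your model needs. Cortical actin in protonemata changes over roughly seconds. Frames every half second for a minute should therefore capture both the decay and its plateau, and low laser power for that long should do little harm to freshly mounted cells.

The main question is whether Lifeact slows the array by binding it. At high levels it can compete with cofilin, promote bundling and impair tip growth. To spoil your estimate, however, it would have to halve the rate of rearrangement. Lifeact binds weakly, with roughly micromolar affinity, and exchanges in under about a second, so at moderate expression it leaves filaments largely accessible to severing proteins. Moss tip growth also depends strongly on actin turnover, so stabilisation of that size would be expected to show up as slow or misshapen tips. You are choosing moderate expressers and recording growing cells, and three lines will reveal any strong dependence on expression. Any remaining bias would probably lengthen the half-time modestly, by much less than your tolerance.

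With 36 cells over three days, sampling error should also be small on that scale. Your measured half-time should be close to the wild-type value, perhaps slightly longer, and within the factor of two you need.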